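A metabolism researcher would reasonably assume that, with respiration blocked, all the acid from stimulated cells reflects glycolysis. Yet cells given no sugar still register some, probably through overestimated acidification or an unidentified source. Cell-free blanks miss this, and glycolytic capacity can come out too high.

A water microbiologist might equally assume that colonies surviving a disinfectant pretreatment are mycobacteria. Other survivors can outnumber them, by different margins at different taps, so each sample needs its own confirmed fraction. In both cases an uninvited contributor gets past the standard safeguard and is counted as the target.

**Exercise**

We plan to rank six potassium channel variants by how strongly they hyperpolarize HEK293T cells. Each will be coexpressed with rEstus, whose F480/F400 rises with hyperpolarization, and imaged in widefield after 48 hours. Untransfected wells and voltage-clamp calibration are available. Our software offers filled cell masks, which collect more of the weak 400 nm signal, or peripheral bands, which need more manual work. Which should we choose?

**Solution**

Collecting more signal helps only if the addition comes from the thing being measured. Otherwise it brings a bias, and unequal biases can reorder a ranking.

A filled mask resembles the total colony count, with internal sensor as the unwanted survivors. Its compartments can be almost black at 480 nm yet bright at 400 nm, probably because they are acidic, and they don't track surface voltage. An effective channel could thus rank poorly merely because its cells hold more sensor inside and read too depolarized. Untransfected wells, like cell-free blanks, omit the very source that needs correcting.

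Choose the bands. Unlike mixed colonies, these contributors can be told apart by position, so no correction fraction is needed. Follow the visible rim in the 480 nm image, reject segments beside 400 nm spots or with poor membrane localization, and use exactly those pixels for both background-subtracted channels. Apply the same selection to the clamped cells before ranking the variants.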